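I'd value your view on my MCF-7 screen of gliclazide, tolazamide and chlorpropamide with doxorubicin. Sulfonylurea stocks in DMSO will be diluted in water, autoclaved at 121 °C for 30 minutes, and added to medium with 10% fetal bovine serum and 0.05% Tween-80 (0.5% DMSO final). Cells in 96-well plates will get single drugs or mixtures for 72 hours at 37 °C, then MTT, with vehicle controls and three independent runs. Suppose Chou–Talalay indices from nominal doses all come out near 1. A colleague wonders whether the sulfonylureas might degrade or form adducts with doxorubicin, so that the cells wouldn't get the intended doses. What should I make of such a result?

I wouldn't read those indices as showing that the intact drugs are additive with doxorubicin. Your colleague is right about degradation, but the main danger is the autoclave.

Would 72 hours in medium do much? At 37 °C and near-neutral pH, the sulfonylureas are mostly anionic and should hydrolyse slowly, and appreciable adduct formation between such dilute, weakly reactive partners is unlikely. Thirty minutes in water at 121 °C is much harsher. The sulfonylurea linkage cleaves on heating, giving a sulfonamide and amine-derived products, so I'd expect substantial loss, differing between the three drugs.

Could the controls rescue it? Vehicle wells won't reveal decomposition, and all three runs would repeat it. Single drugs and mixtures share the same damaged material, so an index near 1 could simply describe additivity between doxorubicin and a breakdown mixture.

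I'd repeat the screen with unheated DMSO stocks diluted aseptically into medium, using a DMSO-compatible filter if needed. HPLC of autoclaved versus fresh solution would tell you how much parent drug survived.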